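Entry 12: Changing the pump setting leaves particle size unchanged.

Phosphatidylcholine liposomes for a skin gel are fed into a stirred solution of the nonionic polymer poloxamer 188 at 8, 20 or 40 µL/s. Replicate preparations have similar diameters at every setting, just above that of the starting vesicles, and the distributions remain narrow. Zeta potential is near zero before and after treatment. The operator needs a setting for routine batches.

Choose the most convenient tested setting, such as 40 µL/s. Agreement among slow feeds can mislead when polymer and liposomes carry opposite charges. There, early vesicles reverse sign and probably bind later arrivals at every slow rate, so near-instant addition must be tested. Poloxamer is uncharged, however, and these vesicles stay close to neutral, so no oppositely charged populations form. The narrow distributions near the starting size also give no hint of aggregation. Record the feed and stirring settings, and continue the usual size and polydispersity checks on each batch.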